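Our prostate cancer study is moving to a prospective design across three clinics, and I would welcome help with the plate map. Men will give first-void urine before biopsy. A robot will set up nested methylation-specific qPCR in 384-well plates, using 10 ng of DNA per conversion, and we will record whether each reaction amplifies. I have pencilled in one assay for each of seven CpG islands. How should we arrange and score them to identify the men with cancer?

Give each island a second assay, on a different region and the opposite strand, and call the island positive when either amplifies. In low-input urine DNA, such assays often detect substantially different patients. Your present map would miss men detectable only at the other region, and robotic pipetting does not change that.

Lay out fourteen assays per man, with outer primers under 200 bp apart. Have the export script merge each pair into one call and retain the stronger signal. Each man then has a score from zero to seven, with a doubly positive island contributing one.

For an individual island, expect a few to about 25 percentage points more sensitivity than its better assay gives. Budget for extra positives among biopsy-negative men too. The specificity loss reaches about 20 points but is usually much less, and is usually smaller than the gain. The benefit to the full panel is unsettled.

Program the robot for seven pairs, and require the smallest number of positive islands that meets your target specificity among the biopsy-negative men.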